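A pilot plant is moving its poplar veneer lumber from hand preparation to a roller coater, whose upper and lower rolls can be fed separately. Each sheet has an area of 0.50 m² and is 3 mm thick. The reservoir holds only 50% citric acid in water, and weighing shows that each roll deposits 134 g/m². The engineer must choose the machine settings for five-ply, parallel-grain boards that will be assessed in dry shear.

Feeding both rolls for every sheet is the obvious setting, but it brings coated faces together and risks severe delamination.

Question 1: How should the coater be run?

Feed only the upper roll, keep the lower one clean and let every fifth sheet bypass the machine. Each coated sheet should gain 134 × 0.50 = 67 g of solution. Every joint can then join treated wood to untreated wood, with the acid esterifying the wood's polymers to form the bond.

Question 2: What happens after coating?

The wet faces are marked, and the sheets spend six hours at 60 °C. Four are stacked facing up, and the bare one covers them. Pressing takes twenty minutes at 180 °C, comprising five at 1.5 MPa, ten at 3.0 MPa, and two and a half each at 1.5 and 0.5 MPa.

Question 3: How should the engineer verify the choice?

She should require sound edges and at least 1 N/mm² in dry shear. Because the evidence is qualitative and confounds dose with placement, she can also compare replicate boards with half and full doses on both mating faces.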